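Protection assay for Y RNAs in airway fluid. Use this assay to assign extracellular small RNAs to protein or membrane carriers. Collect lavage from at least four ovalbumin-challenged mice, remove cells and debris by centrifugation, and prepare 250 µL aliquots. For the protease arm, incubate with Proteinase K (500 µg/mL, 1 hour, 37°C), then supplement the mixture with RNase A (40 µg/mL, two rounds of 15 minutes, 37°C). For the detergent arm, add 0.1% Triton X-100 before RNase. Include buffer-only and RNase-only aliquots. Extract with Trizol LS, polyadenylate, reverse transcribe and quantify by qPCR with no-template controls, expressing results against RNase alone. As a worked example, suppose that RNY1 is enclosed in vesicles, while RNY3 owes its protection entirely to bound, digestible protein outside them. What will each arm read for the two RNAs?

I notice that Proteinase K is still active when the RNase goes in, so I need to compare two rates. The protease is about 17 µM and RNase A about 3 µM. Native RNase A is compact, disulfide-bonded and fairly resistant without denaturant, so I would roughly expect it to survive for minutes or longer. At 40 µg/mL, it should cleave exposed RNA within seconds. Even 1% of that dose would give substantial digestion over these incubations, and there is a second round. The protease would have to destroy it almost instantly to create false protection, which is unlikely.

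Could either unmasking reagent run out? Inflamed lavage contains perhaps 0.2 to 1 mg/mL protein, a manageable load for an hour with 0.5 mg/mL protease, and plasma-derived inhibitors should be well below 17 µM. Triton at 0.1% is about 1.6 mM, against a critical micelle concentration near 0.25 mM and roughly 0.1 to 0.2 mM lavage phospholipid. That should suffice to open vesicles while generally sparing RNA-protein binding.

With RNase alone set to 100%, I expect RNY1 to stay near 100% after protease plus RNase and fall towards background after Triton plus RNase, provided it has no additional protein shield inside the vesicles. RNY3 should do the reverse, falling towards background after protease plus RNase and staying near 100% after Triton plus RNase. Buffer alone should read around 100% for both, or higher if there is also unprotected RNA. The assay should assign both carriers correctly.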